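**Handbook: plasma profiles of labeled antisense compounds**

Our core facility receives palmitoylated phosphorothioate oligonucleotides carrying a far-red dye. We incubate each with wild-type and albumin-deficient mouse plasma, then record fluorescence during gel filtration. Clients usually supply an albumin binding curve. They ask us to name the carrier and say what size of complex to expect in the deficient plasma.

These traces arise as proteins compete for both palmitate and backbone.

1. Include histidine-rich glycoprotein (HRG) among the candidates, because it is albumin-sized and binds the backbone tightly.
2. Rank every carrier by binding-site concentration divided by Kd, since scarce proteins can compete through affinity.
3. Rerank without albumin. Expect signal to remain at 60–80 kDa, because HRG can outweigh the lipoproteins usually assumed to take over.
4. Deplete and restore candidates before naming one. Size never proves albumin binding, and the evidence for HRG is still thin.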